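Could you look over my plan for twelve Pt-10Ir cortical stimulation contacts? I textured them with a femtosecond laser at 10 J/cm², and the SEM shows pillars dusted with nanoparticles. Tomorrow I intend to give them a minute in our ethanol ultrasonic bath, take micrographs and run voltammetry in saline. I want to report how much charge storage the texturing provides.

Your number would probably understate what the laser achieved. That minute can snap 5–10 µm pieces off the pillars, lowering charge storage and capacitance while the micrographs still look convincing.

Use a CO₂-snow jet, which stabilizes the surface about as well and generally preserves more performance. Secure each contact and spray at about 30° to the stage. Image identical spots before and after, and choose the mildest distance and duration that clear the nanoparticles. Even snow can remove pieces up to 2–4 µm. These sizes rest on limited images, so measure your own losses before reporting.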